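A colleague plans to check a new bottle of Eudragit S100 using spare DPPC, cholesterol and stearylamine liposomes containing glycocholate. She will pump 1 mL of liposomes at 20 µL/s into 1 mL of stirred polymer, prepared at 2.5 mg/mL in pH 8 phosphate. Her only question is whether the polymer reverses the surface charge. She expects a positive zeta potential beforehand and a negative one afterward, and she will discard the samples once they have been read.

A feed of 20 µL/s would deserve a comment if the aim were small, uniform particles. Cationic liposomes of this composition end up larger and more polydisperse when fed slowly into S100, and the default for making them is about 250 µL/s into vigorously stirred excess polymer. A good zeta potential would not show that anything had been lost.

Here, however, charge reversal is the entire question, and the material has no later use. The final zeta potential is similar after slow and fast addition, so changing the pump setting would give her the same answer. The insensitivity that makes this reading a poor guide to particle uniformity does no harm to her check.

She should measure the uncoated liposomes, carry out the addition, allow 30 minutes of stirring and measure again. Both samples should be diluted in the same buffer, because pH and ionic strength affect zeta potential. A clear shift from positive to negative will confirm that the new S100 coats the liposomes. The plan is approved at 20 µL/s.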